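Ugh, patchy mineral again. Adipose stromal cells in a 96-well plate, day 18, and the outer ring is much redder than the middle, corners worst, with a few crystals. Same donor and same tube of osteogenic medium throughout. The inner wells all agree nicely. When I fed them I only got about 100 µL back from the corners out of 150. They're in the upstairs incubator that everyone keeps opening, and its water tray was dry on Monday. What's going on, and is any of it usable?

This is almost certainly evaporation. Losing a third of the volume concentrates calcium and phosphate by about half, encouraging precipitation. The inner wells are usable if they include your controls and enough replicates. Exclude the entire outer ring, and check that the next ring matches the centre.

For the next plate:

1. Refill the water tray and check it at every feed, or move to a quieter incubator.
2. Use only the inner 60 wells, with 200 µL each, and fill the perimeter with sterile PBS.
3. Scatter treatments across positions and include cell-free osteogenic medium wells to reveal precipitation.

If you still lose more than about 10% between feeds, keep the plate in a vented box with a dish of sterile water.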